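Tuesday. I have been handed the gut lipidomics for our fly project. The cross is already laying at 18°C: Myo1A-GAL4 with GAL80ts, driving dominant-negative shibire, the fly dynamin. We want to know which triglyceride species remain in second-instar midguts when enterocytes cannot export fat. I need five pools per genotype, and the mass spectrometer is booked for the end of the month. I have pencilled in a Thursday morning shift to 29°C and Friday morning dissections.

I should dissect about 6 hours after the shift, so Friday is out. A full day appealed to me because GAL80ts repression would lift completely, but retention under this block is transient. Droplets rise by 3 hours, crowd the posterior midgut by 6 and are strongly reduced by 24. Perhaps uptake eventually fails too, though that is untested. Friday's guts could match the controls, or even be leaner.

The timing rests only on qualitative imaging, so I will first stain with Nile red at 0, 3, 6, 9, 12 and 24 hours on our food. I want the earliest point that resembles lipophorin knockdown.

For collection, I will keep larvae cool until nearly ready, then transfer them to prewarmed food in staggered batches, including driver-only controls. That way my dissection speed cannot change the induction time. Spare guts will give me total triglyceride for scaling the internal standard, and I will normalise to polar lipid. If siblings stained at harvest look empty, my next move is to look earlier.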